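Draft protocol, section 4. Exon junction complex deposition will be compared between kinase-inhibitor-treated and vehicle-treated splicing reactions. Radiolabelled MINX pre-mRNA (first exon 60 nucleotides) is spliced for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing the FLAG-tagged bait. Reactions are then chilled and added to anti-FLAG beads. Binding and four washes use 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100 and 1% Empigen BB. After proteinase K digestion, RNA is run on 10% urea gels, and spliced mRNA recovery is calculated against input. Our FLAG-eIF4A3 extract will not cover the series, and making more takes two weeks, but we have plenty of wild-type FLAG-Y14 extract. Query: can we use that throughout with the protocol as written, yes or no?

The main concern is that Y14 does not grip the RNA itself. It recovers mRNA through its partnership with MAGOH and eIF4A3, and those contacts must survive binding and four washes in 1% Empigen BB, a detergent that disrupts many protein interactions. At first sight, eIF4A3 looks the safer bait because it contacts RNA directly.

However, nothing is crosslinked here, and eIF4A3 alone binds RNA only transiently. It stays clamped because MAGOH and Y14 hold it closed around the bound nucleotide. If the detergent removed that heterodimer, eIF4A3 would be expected to release the RNA as well. Both baits therefore depend on the same unusually stable core, and the buffer gives no clear reason to prefer one. Loss of peripheral factors would not matter to this readout.

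Tagged Y14 must also find MAGOH before it can be incorporated. It is wild type and was expressed in cells containing that partner, so functional heterodimer should be available, although its abundance may limit the signal. The substrate presents no obstacle, since a 60 nucleotide first exon easily accommodates a complex about 20 to 24 nucleotides upstream of the junction.

The inhibitor could alter Y14 phosphorylation or reduce splicing. Any resulting failure of Y14 to join the core would be a real loss of stable deposition, while reduced splicing is accounted for by expressing recovered spliced mRNA against spliced mRNA in the input. Using one extract throughout also keeps bait abundance equal between treatments.

The answer is yes, FLAG-Y14 can be used throughout with the protocol as written. Confidence is fairly high that the baits report the same complex, but the absolute yield from this extract in this buffer is not established. Before committing the series, run one vehicle reaction beside an untagged extract control to confirm that spliced mRNA is recovered clearly above background.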